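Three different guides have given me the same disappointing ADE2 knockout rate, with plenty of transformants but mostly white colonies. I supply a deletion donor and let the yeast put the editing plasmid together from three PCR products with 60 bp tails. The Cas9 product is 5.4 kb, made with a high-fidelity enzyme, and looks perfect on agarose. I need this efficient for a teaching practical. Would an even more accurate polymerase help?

Choose the enzyme by whether it delivers complete ends. Your long product could be missing overlaps without visibly shifting, leaving cells to grow on plasmids that lack Cas9. Clean up and dilute each product, then re-amplify with 20-mers matching its outermost bases, since the tailed primers would replace lost sequence. Include a no-template control and, if available, a correct plasmid. If only the plasmid amplifies, remake the fragment with another polymerase, even a slightly less accurate one such as PrimeSTAR GXL. Retest it, then see whether the red fraction rises.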